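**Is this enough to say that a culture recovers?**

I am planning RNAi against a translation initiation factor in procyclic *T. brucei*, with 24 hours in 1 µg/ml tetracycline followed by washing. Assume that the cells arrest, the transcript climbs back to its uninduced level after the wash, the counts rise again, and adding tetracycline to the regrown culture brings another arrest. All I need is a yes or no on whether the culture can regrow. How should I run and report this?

With that outcome the answer is yes, and your protocol can stay as it is.

The awkward case is a culture that remains arrested after washing. Enough inducer may have survived the wash to keep RNAi running, in which case a reversible arrest would pass for a permanent one. Routine doses can leave a large margin: one bloodstream VSG RNAi line arrests fully with 300 pg/ml doxycycline or roughly 2 ng/ml tetracycline. Faced with a persistent arrest, you could reasonably look for the lowest fully arresting dose and check that washing ends induction.

Your transcript comes back and your cells multiply, though. Whatever remains in the medium is not enough to prevent recovery, and a titration would not change your answer. Proceed as follows.

1. Split a growing culture into induced and uninduced flasks, and treat the first with 1 µg/ml tetracycline for 24 hours.
2. Wash half of the induced culture into medium without inducer, leaving the rest as an arrest control. Wash the uninduced cells in the same way to account for handling.
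3. Count every flask daily for at least three days, continuing until the trend is clear. Allow for a lag before growth resumes.
4. Measure the transcript before induction, at the wash and during regrowth, so that you document both knockdown and its reversal.
5. Divide the recovered culture, and give one half 1 µg/ml tetracycline. Renewed arrest is good evidence that resistant mutants have not taken over.
6. Repeat with independent cultures, and show the counts and transcript levels together.

Word the conclusion in terms of the culture, because a small fraction of its cells can produce a rising curve. Measuring that fraction would take dilution plating, which your question does not require. Use the routine dose, and state that the culture regrows after transient knockdown and remains sensitive to induction.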